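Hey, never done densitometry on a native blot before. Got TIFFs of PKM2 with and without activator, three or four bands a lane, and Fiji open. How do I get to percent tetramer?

Percent tetramer is the background-subtracted tetramer signal divided by the sum of all PKM2 bands in that lane, times 100. Each lane is its own denominator, so you don't need a loading control.

First assign the bands. PKM2 is about 58 kDa as a monomer, 116 as a dimer and 232 as a tetramer, but native ladders are approximate, so your best guide is the band that strengthens with activator. Include any fourth band in the total unless knockdown shows it's nonspecific.

Use the original TIFFs, ideally 16-bit, and check for saturation, since a clipped tetramer band will shrink your effect. If you see flat-topped peaks or pixels at the detector maximum, choose a shorter exposure.

With dark bands on a light background, draw a tall rectangle around the first lane, including some clear membrane above and below, and press 1. Drag it to each remaining lane, pressing 2 each time, then press 3 to plot the profiles. Use the straight line tool to draw a baseline under the peaks and vertical dividers at the valleys, keeping boundaries consistent between lanes. Click inside each peak with the wand and copy the areas into a spreadsheet. If the wand selects half the plot, your lines have left a gap.

For example, a tetramer area of 6,000 with other bands of 3,000 and 1,000 gives 60%. If the lower bands merge, measure them together, as you only need tetramer versus everything else. For crooked lanes, box each band, measure integrated density on an inverted image and subtract an equal-sized blank box.

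Plot paired vehicle and activator values from at least three independent experiments, labelled as percent of PKM2 signal because the forms may transfer and bind antibody differently. Next time, include a twofold dilution series to check linearity, and match lysate concentrations and handling times, since the tetramer dissociates on dilution.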